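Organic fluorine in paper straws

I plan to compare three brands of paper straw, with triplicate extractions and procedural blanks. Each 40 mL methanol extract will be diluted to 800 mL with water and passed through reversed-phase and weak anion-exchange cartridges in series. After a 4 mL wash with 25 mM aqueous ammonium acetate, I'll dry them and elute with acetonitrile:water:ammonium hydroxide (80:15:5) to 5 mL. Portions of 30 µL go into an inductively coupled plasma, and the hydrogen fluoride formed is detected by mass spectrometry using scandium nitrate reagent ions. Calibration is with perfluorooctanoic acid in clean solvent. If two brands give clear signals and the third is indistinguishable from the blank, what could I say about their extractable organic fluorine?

Let's start with what the detector sees. The plasma breaks fluorinated compounds down, and the scandium ions report the resulting HF. We therefore measure fluorine largely regardless of its parent molecule, which makes perfluorooctanoic acid a reasonable calibrant.

Could we get a signal with no organic fluorine present? Inorganic fluoride would give one, and procedural blanks wouldn't capture fluoride from the paper itself. But methanol extracts mineral fluoride poorly, the reversed-phase sorbent barely holds it, and acetate competes it off the weak anion exchanger. We would need an unusually fluoride-rich paper for the residue to give a clear signal, so this is unlikely.

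Could sodium hide a signal in the third brand? Enough of it could disturb the plasma or tie up fluorine. However, neither cartridge is designed to retain metal cations, the wash replaces residual salts with volatile ammonium acetate, and we inject only 30 µL. Erasing a clear signal would take severe suppression, whereas traces should cause a modest bias at most. Spiking that brand's final extract would confirm this.

So we can say that two brands contain extractable organic fluorine, quantified as fluorine against the calibration, and that the third has none detectable above our blank-based limit, expressed per gram of straw. Without any, we would expect exactly that blank-like result. The conclusion covers what methanol extracts and the cartridges recover, so it neither identifies particular PFAS nor shows that the third brand is fluorine-free, since polymer-bound or volatile material could be missed.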